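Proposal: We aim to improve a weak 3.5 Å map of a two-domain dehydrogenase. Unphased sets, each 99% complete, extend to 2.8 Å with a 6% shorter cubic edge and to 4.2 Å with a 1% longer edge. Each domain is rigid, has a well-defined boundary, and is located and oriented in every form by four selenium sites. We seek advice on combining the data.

Review: Missing reflections can distort maps, but these sets are essentially complete.

A markedly contracted lattice does raise the prospect of internal movement, which probably spoils averaging when one operator must serve several parts. Applicants with only a vague envelope should start from the closest cell, and enter the contracted one later by domain-wise molecular replacement with density.

Here, though, the boundaries and sites already provide a reliable mask and operator for each domain. Any hinge motion is accounted for, so corresponding density will be superimposed.

Use the 2.8 Å set directly, for its resolution and independent information. Calculate each domain's operator from its sites, run cross-crystal averaging with the two masks, refine both operators, and extend the phases for building.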